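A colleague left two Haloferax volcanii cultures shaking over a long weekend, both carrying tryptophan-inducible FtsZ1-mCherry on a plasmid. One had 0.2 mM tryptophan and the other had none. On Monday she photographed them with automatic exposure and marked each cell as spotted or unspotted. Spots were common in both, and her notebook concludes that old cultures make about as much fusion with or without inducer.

That tally cannot measure amount, and automatic exposure hides brightness differences. Stationary-phase leak typically gives several small spots, roughly tenfold dimmer than the single focus produced by continuous induction. She should reimage at one unsaturated exposure and compare spot number, size and background-subtracted intensity. Next, she should dilute each culture into its own medium and look at 0, 6, 12 and 18 hours. Expect uninduced spots to vanish by about 12 hours. Bright foci that linger are probably aggregates, even at her mild dose, although imaging alone cannot prove it.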